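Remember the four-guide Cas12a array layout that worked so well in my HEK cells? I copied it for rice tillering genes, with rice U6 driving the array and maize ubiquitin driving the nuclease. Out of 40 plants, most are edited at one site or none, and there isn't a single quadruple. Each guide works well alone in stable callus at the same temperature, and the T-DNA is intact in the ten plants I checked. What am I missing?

My best bet is the U6-driven array, since the single guides and intact T-DNA clear most other suspects.

1. Pol III may terminate early. Look for four or more consecutive Ts, including across repeat junctions. Editing that declines along the array supports this.
2. The array may misfold or process poorly. Suspect this if failures don't follow position, and reorder the spacers. If your single guides had ribozymes, they never tested Cas12a processing.

Tally the edits by position, then rebuild as four tandem hammerhead-crRNA-HDV units under a dedicated Pol II promoter such as maize or rice ubiquitin, with a terminator. Give every guide its own ribozymes, because compact arrays can edit poorly in rice even with a strong promoter and ribozymes at both ends. They do work in some setups, so compare old and new by amplicon sequencing in callus before regenerating, counting lines biallelic at all four sites. Your fallback is stacking the four proven single-guide cassettes.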